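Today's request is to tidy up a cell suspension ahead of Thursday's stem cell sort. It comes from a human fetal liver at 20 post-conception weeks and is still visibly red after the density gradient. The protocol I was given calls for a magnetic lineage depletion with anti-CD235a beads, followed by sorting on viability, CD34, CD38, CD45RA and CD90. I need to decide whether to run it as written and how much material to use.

Lineage depletion of fetal liver makes me check the reagent list. The trouble comes when it includes CD66c or CD33, because both are widely present on CD34+ cells at this stage and removing positive cells may take stem cells too. Here the beads target only glycophorin A, and neither myeloid marker appears in the sort gates. Nothing selects on them, so I can follow the protocol without an extra mapping run.

I will count the suspension, save a small starting sample and dose the beads according to the manufacturer's instructions. With so many erythroid cells, I must stay within column capacity. I will collect the flow-through and washes, recount, and compare live CD34+ numbers before and after as my normal recovery check. Then I will stain and sort live CD34+CD38−CD45RA−CD90+ singlets with our standard controls.

For input, I will divide the requested cell number by the product of viability, starting CD34+ fraction, stem gate frequency within CD34+ cells and overall recovery. Thursday's booking can stand.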